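A tool chosen to stop one activity may stop its neighbours too, exaggerating that activity's importance. In yeast's origin recognition complex, which marks where DNA copying starts, Orc4-R267A is used to block ATP hydrolysis. Under stringent conditions it also loses ATP-stimulated DNA binding, so binding failures get blamed on hydrolysis.

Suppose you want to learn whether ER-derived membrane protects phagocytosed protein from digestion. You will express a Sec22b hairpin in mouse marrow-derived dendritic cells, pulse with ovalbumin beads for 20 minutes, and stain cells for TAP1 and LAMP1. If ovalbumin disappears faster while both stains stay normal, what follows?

Here again, one perturbation is assumed to be selective. ER delivery matches hydrolysis, and storage endosomes match the overlooked binding, so you could overrate protection by ER membrane.

Sec22b shRNA can nearly remove IRAP/syntaxin 6 endosomes while sparing ER and lysosome markers. IRAP loss alone hastens phagosome maturation and impairs cross-presentation, making it a plausible, unproven explanation for faster digestion. Before assigning a cause:

1. Stain IRAP and syntaxin 6 with Sec22b.
2. Collect at least ten unsaturated planes, using identical settings for non-targeting controls.
3. Plot each marker against residual Sec22b per cell.
4. If both fall, measure phagosomal LAMP1, Rab7, ovalbumin and calnexin after zero and 40 minutes of chase, ideally beside IRAP-knockout cells.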